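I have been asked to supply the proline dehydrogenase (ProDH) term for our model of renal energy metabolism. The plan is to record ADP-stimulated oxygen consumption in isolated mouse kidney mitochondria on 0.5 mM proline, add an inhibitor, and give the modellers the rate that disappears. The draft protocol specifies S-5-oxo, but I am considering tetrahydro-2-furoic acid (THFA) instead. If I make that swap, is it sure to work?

My proline concentration is a tenth of the one at which THFA's advantage is established. On 5 mM proline, THFA inhibits both mouse liver and kidney mitochondria, whereas 10 mM S-5-oxo detectably inhibits only liver. Both tissues use ProDH, so following the draft could put a false zero into the model.

So no, the swap is not sure to work at 0.5 mM, although it is the right first choice.

I will titrate pH-matched THFA up to 10 mM against vehicle at my working proline concentration, with 2 mM ADP at 37 °C and no other substrates. Millimolar doses may affect other targets, so I also need a separate succinate-only run. If proline respiration stays level, I will assay ProDH with and without THFA. An unchanged rate argues against dependence only if the enzyme is almost fully blocked under matching conditions.

Partial blockade would also make my subtraction too small. I will give the modellers a number only after confirming that THFA spares succinate respiration and nearly abolishes ProDH activity.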